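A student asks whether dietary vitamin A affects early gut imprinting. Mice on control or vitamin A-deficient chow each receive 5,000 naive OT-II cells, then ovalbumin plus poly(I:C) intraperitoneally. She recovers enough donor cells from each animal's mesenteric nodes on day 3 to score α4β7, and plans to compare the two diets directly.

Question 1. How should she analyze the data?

Answer 1. She should go ahead with the direct comparison. For every animal, she calculates 100 × α4β7+ donor cells / all donor cells. She then reports the difference between the diet means with a confidence interval, allowing for shared cages in the analysis.

Question 2. When can the transfer itself distort this readout, and does that apply here?

Answer 2. Starting with 50,000–200,000 OT-II cells pushes the day 3 percentage above that obtained with 5,000, despite the expectation that crowding would hinder priming. The excess is gone by day 5. Both of her groups started with 5,000 cells, so the large input responsible for it is absent, and she has no reason to add a cell titration.

Question 3. What could she conclude if the deficient mice had a clearly lower percentage?

Answer 3. She could take the usual reading, that the deficient diet reduces the fraction of donor cells expressing α4β7 in mesenteric nodes at this time. Showing that fewer cells actually reach the intestine would require sampling that tissue.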